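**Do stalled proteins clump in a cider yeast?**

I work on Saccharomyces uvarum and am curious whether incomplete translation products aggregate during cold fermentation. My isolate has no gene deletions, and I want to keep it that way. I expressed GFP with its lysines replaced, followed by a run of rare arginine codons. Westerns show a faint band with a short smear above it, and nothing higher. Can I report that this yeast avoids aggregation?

**Best answer:** You cannot conclude that yet. Lysine removal allows CAT (alanine-threonine) tailing, which may explain your short smear. However, lysine-free GFP accumulates poorly and can miss aggregation even in baker's yeast.

Switch to HA-tagged Protein A ZZ, which tolerates lysine-to-arginine replacement. Make it entirely lysine-free and follow it with a hammerhead ribozyme, without a stop codon, so ribosomes stall at the cut. Look for a much slower smear in gently cleared lysates. The evidence comes from S. cerevisiae, so first verify that normally terminating ZZ accumulates similarly with and without lysines in your isolate.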